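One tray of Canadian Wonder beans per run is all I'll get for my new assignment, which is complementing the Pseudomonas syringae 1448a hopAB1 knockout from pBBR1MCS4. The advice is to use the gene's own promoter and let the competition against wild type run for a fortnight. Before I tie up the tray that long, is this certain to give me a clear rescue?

It isn't certain, but I should expect it. With this mutant, vector and host, rescue is undetectable at day 4, and much or all of the deficit is recovered by day 14. Stopping early would make a good clone look bad. The catch is that the knockout's own defect can fade, leaving a late harvest uninformative, so half my tray goes to an empty-vector competition. I'll keep the native promoter, divide day 14 knockout-to-wild-type ratios by their input ratios, and call it rescue when the complemented strain scores significantly above that control.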